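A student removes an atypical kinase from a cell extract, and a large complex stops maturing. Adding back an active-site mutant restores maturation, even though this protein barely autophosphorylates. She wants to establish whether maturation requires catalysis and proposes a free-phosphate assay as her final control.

1. Does rescue show that catalysis is dispensable?

No. The mutant might split one ATP and retain the products, which could suffice for one complex. Only repeated turnover appears unnecessary.

2. Would her proposed control settle it?

No. Phosphate that stays on the enzyme goes undetected, so one cleavage can resemble none.

3. What should she measure instead?

She should give mutant-bound precursors alpha-labelled ATP, denature them, and count all the ADP against a control without the kinase. About one ADP per enzyme means the mutant still cleaves ATP.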